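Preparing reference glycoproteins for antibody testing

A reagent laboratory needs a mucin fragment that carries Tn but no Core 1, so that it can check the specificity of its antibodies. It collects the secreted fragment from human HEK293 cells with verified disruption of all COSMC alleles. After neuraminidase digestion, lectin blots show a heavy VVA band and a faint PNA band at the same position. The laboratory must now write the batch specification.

This batch should be described as having strongly reduced Core 1. The genotype cannot certify absence, because human cells may have a second chaperone for the Core 1 synthase, C1GALT1. That protein, COSMC2, comes from a presumed pseudogene and appears to work much less efficiently than COSMC. The faint band may thus be authentic Core 1, and an antibody recognizing it could be wrongly scored as binding Tn.

The most informative control is the same fragment made in a C1GALT1 knockout of the same line. Sugar competition is insufficient, since it shows only that binding involves carbohydrate. Load equal amounts of desialylated fragment from wild-type, COSMC-knockout and synthase-knockout cells. Expose long enough to reveal weak bands without saturating the strong ones, and calculate:

Residual binding = (COSMC knockout − synthase knockout) / (wild type − synthase knockout).

This ratio describes lectin binding. Measuring the glycans themselves requires mass spectrometry.

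Evidence for the backup is limited to lectin staining and does not identify which proteins are affected. For a standard that must lack Core 1, use producer cells lacking C1GALT1 or both chaperones, and verify the product.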